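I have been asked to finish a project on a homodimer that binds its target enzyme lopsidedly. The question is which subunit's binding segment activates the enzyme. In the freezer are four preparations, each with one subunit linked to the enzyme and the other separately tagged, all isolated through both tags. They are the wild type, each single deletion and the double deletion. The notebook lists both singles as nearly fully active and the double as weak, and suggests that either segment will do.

Before I accept redundancy, I need to know what was in the cuvette. Two tags tell me only which chains were together on the resin. If enzyme contacts stabilize the assembly, trimming the linked subunit could let its companion go, even with the dimer interface untouched. Those companions are unmutated. Once paired with each other, they could activate the enzyme from solution, and the deletion that matters most would look innocent.

So my first job is to measure the mass of all four by size exclusion with multiangle light scattering, using the assay's buffer and temperature. Peak position won't do, because floppy tails shift it. I want one species of the right mass, without free dimer or double-sized assemblies.

For repeat kinetics, I'll take early, stoichiometric fractions from the second column, gel-filter them cold and use them straight away. I'll include enzyme alone and enzyme with unlinked dimer, which shows me what activation from solution looks like.

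If both singles hold together without swapping subunits, I can compare their rates. If only the one retaining the linked segment holds, I can call that segment sufficient, but I cannot claim that either will do.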